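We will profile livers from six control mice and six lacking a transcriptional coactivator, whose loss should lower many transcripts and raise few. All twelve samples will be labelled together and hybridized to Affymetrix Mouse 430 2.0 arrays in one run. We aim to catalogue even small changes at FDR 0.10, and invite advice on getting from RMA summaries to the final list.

Most reviewers would ask about batches, but a single run leaves none to confound with genotype. My concern is that the expected response goes mainly one way. When samples that really differ are forced to share a distribution, measurements that never moved can be shifted to make up the difference.

Here the coactivator's targets will sink past unchanged transcripts, which will probably be nudged by amounts that depend on their brightness. With tight replicates those nudges become significant, and you would credit the coactivator with genes it doesn't control.

RMA can leave enough intensity-dependent skew to supply most of a long list of modest hits. Before testing, plot the difference between group log2 means (M) against their average (A), and plot each array likewise against a reference of probe-set means, trimmed 25% at each end. If the bulk bends away from zero, remove the control probe sets and select one invariant set for the whole experiment. Discard the rows whose within-array ranks vary most, in four equal rounds with re-ranking, until 5,000 remain. Fit each array's lowess curve to those alone, with span 0.25, and subtract it from every probe set. Test once the plots have flattened.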